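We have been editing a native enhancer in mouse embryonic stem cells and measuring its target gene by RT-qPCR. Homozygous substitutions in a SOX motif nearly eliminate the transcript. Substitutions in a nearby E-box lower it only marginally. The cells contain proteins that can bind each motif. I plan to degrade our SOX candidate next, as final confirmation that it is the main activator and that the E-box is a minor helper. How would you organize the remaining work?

I would first edit the E-box in your SOX-motif mutant cells. The SOX motif may be needed because it prevents silencing through the E-box. That would explain both of your results, and degrading the SOX protein would lower the transcript whether it activates or protects.

Derive several independent double-mutant clones, confirm both alleles, and check that the edits spare overlapping motifs. Grow them beside unedited cells and both single mutants. Normalize to stable reference transcripts and convert to linear expression values.

Now ask what the E-box edit does in each background. Subtract unedited from E-box mutant, then subtract SOX mutant from double mutant. Little change in the first comparison and a clear rise in the second means that your supposed helper mediates repression, which the SOX motif normally blocks. An additional activating role for that motif remains possible. A rise in both suggests ordinary repression. If the double remains off, activation is still reasonable, although another repressor is not excluded.

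Use the degradation experiment afterward, to help establish which protein acts through the motif.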